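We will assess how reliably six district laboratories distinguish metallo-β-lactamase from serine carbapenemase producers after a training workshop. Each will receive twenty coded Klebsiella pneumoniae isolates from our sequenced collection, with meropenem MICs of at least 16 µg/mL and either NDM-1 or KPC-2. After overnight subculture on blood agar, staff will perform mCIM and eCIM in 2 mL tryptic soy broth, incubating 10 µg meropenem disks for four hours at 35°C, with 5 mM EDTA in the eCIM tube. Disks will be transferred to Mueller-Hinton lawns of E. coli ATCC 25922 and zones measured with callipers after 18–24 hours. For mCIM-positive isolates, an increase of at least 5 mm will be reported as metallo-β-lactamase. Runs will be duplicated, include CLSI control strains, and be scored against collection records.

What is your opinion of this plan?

The first thing I picture is an isolate leaving storage and growing overnight on blood agar without antibiotic. It could shed its resistance plasmid and then disagree with its record through no fault of the staff. However, natural NDM and KPC plasmids are generally stable over so little passage, and a loopful samples an enormous number of cells. Occasional loss should leave plenty of enzyme.

Next the cells spend four hours in broth with the disk. Without EDTA, either enzyme should destroy the meropenem, allowing the indicator to grow close to the transferred disk. With 5 mM EDTA, NDM-1 loses access to the zinc it needs, so the drug survives, while KPC-2 carries on using its active-site serine. Zinc varies between broth lots, but at roughly micromolar to tens of micromolar levels it cannot overwhelm that much chelator. EDTA also stresses the outer membrane, yet a leaky KPC producer still hydrolyses meropenem, so false metallo-β-lactamase calls seem unlikely.

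I wonder whether NDM carried over on the disk could regain zinc on the agar. Some might, but EDTA travels with it and the surviving drug quickly diffuses outward. That same carryover is too small to give a misleading zone by itself, and both effects are already part of the standard method for which the 5 mm threshold was set. The control strains should reveal weak disks or badly prepared EDTA.

The main biological blind spot would be an isolate making both enzyme classes, because the serine enzyme would mask inhibition. Your sequenced isolates carry one or the other, and their high MICs fit with ample activity. Reading eCIM only after a positive mCIM is also correct. The results will describe performance on clear NDM and KPC producers, which suits a check after training.

I would go ahead as planned. I am fairly confident that the risk of the materials misleading you is low, and that disagreements will mostly reflect how the laboratories perform the test.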